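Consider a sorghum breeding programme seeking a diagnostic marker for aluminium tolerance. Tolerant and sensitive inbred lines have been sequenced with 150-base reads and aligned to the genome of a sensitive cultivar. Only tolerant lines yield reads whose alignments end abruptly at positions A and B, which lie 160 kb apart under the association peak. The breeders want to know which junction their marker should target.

Begin with what an aligner can do: it can place reads only on sequence it has been given. Suppose tolerant lines have an extra segment at A, containing a short repeat also found at B.

A read covering that repeat has no complete match. The aligner may put the repeat portion at B and clip the rest. Similarity ends at a fixed base, so the clips coincide. Only tolerant lines supply such reads, so association is perfect. An intact B thus shows both features expected of a breakpoint, and joining A to B is unjustified.

The explanations differ in the actual DNA at each site. Therefore, amplify across A and B separately in both kinds of line, using long-range PCR from clean flanks, and obtain long reads. Under our supposition, A is enlarged and B matches the reference.

A second prediction follows. Splice the polished allele in at A and remap. The displaced reads now have a full match, so both clusters should vanish, while sensitive lines show a deletion. If so, target a junction at A. Otherwise, suspect misassembly or an additional variant.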